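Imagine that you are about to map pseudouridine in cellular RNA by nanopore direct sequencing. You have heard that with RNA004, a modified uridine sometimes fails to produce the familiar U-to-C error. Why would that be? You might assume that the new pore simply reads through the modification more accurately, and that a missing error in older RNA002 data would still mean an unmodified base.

What you have heard does happen. A synthetic site can be modified in every molecule and still be misread as C only a few times in a hundred, while Dorado's pseudouridine model catches nearly all of those molecules.

The reason is unsettled. The pore, chemistry and basecaller all changed, and that could explain it. But the error may depend mostly on the neighbouring bases, so you cannot use its absence to rule out a site in RNA002 data either.

You can act without knowing the cause. On RNA004, take the fraction of reads that Dorado calls modified, subtract the rate in unmodified RNA for the same surrounding nine bases, and never discard a site merely because it reads as U.

Different labs see different things, so examine several known, heavily modified sites in your own cells, with twenty reads or more apiece, against that control. When neither signal shows, test a synthetic standard before accepting negatives. When errors clearly exceed background and variants are excluded, use them as support. When Dorado responds alone, drop the error requirement.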